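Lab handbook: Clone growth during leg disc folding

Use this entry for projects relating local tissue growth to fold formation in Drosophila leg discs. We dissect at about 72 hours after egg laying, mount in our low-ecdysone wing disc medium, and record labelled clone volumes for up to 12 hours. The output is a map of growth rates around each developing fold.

Most people reach for insulin when growth fades, but inhibitory adenosine may be responsible.

1. Include adenosine deaminase at about 8.3 ng/ml from dissection, to replace the clearance that larvae provide.
2. Compare late volume increase and mitoses against vehicle-treated siblings, because the evidence is qualitative and concerns young wing discs. Prolonged growth means the medium was restricting your explants.
3. Do not add methoprene initially, since it reportedly fails to help young wing discs.
4. If the enzyme changes nothing, check oxygenation, compression and insulin signalling, which can also limit growth.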